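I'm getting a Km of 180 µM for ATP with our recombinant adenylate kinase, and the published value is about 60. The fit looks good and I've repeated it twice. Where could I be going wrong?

My best bet is a difference in assay conditions, especially magnesium. A threefold gap between labs is common, and a good fit won't reveal a systematic error. I would check these in order:

1. Magnesium may be limiting. The substrate is MgATP, so keep MgCl2 about 1 to 2 mM above total ATP throughout, allowing for any EDTA.

2. Your AMP concentration or buffer may differ from the paper's. The apparent ATP Km depends on AMP, which inhibits some adenylate kinases at high concentrations. Match its concentration, pH, salt and temperature, and confirm that the species and isoform are the same.

3. The ATP stock may be weaker than you think. Check A259 using 15.4 per mM per cm, and make a fresh, neutralised stock, since absorbance won't detect hydrolysis.

4. The rates may not be true initial rates. Stay below 10% conversion. With a pyruvate kinase and lactate dehydrogenase assay, doubling the coupling enzymes should change nothing, while halving your kinase should halve the rate. Let contaminating ADP react away before starting.

The quickest test is one curve under the paper's exact conditions with fresh ATP, spanning about 15 µM to 2 mM. If you still get 180 µM, verify the sequence and try removing any tag. If those check out, report your value with its conditions.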